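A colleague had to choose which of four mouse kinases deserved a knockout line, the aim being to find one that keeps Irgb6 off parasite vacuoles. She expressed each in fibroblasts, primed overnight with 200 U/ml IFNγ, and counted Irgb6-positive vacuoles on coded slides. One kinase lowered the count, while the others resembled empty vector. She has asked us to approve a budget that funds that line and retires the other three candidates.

The budget depends on three negatives that this assay cannot support. Heavy priming may supply more Irgb6 than a kinase can handle, and a vacuole stripped of half its coat still counts as positive. Coding the slides corrects neither fault.

Before retiring anything, she should treat control cells for 24 hours with 0, 0.1, 0.3, 1, 3, 30 and 200 U/ml and measure Irgb6 abundance and loading. She should then retest the candidates at the lowest dose giving reliable signal, another on the rising slope, and 200 U/ml. Each needs inactive mutant and empty vector controls with similar Irgb6 expression.

For every condition, she should pick 20–40 vacuoles by phase contrast and record background-subtracted intensity at one unsaturated exposure. The reduction is 1 − (mean active intensity / mean control intensity), calculated per dose and experiment, with confidence intervals across experiments.

Evidence for such masking is narrow, so her own curve must set the doses. A candidate that leaves intensity unchanged throughout the responsive range can fairly be dropped.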